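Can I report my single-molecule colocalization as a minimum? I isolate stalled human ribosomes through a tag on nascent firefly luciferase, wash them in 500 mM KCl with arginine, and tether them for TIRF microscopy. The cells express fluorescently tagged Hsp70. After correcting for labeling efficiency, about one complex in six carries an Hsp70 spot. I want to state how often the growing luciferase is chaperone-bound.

**Best answer:** Not yet, because a spot cannot show which part of the particle Hsp70 holds. Your wash can remove the 40S subunit, probably turning uncovered ribosomal proteins into Hsp70 substrates. Luciferase binding in your sample could therefore be zero.

Blot for both subunits to check for 40S loss. Then image identically washed chains of several lengths, from unfolded to folded. Most importantly, locate Hsp70 by crosslinking mass spectrometry, confirming that luciferase yields links somewhere. Constant colocalization with exclusively ribosomal contacts suggests background. Length-dependent colocalization with luciferase contacts supports engagement.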